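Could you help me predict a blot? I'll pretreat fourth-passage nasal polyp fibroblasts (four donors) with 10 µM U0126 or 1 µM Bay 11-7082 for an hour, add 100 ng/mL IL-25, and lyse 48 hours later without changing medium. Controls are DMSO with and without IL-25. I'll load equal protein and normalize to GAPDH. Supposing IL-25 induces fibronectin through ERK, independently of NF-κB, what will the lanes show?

Let's start with what the band measures. We are detecting fibronectin inside the cells, plus any deposited matrix our lysis recovers, relative to GAPDH. Some fibronectin escapes into the medium, but fibroblasts retain plenty, and 48 hours is enough for increased synthesis to show. They also make it without stimulation, so we expect a baseline band.

Could the inhibitors weaken that band just by killing cells? Fewer cells would give us less lysate, but equal loading and GAPDH normalization largely cancel that. To mimic blockade, injury would have to lower fibronectin disproportionately in what remains, which would probably come with obvious rounding, detachment and poor protein yield. Fibroblasts generally tolerate 10 µM U0126, and 1 µM Bay 11-7082 is below the range where it is usually markedly toxic. A look at the wells and the yields is a sufficient check.

Now let's imagine ERK played no part. We would expect the IL-25 increase to survive U0126, although the drug might lower basal fibronectin somewhat, which an inhibitor-only lane would reveal. If IL-25 did nothing, the two DMSO lanes would match. An unchanged Bay lane is weaker evidence, since this modest dose might inhibit NF-κB incompletely. That doesn't alter our prediction, but we would want an early phospho-IκBα check before claiming independence from the blot.

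So, under your supposition, we should see a modest fibronectin band at roughly 220–250 kDa with DMSO alone and a stronger one with IL-25. U0126 plus IL-25 should bring it back toward baseline, while Bay 11-7082 plus IL-25 should look about as strong as IL-25 with DMSO. GAPDH should be even, and the pattern should hold across donors even if the size of the induction varies.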